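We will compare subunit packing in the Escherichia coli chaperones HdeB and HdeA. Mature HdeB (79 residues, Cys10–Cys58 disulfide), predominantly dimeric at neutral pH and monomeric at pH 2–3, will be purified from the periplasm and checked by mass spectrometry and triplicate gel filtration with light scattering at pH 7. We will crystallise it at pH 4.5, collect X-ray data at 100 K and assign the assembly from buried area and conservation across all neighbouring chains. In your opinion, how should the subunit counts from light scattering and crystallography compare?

Light scattering measures the mass of the particle in solution independently of its shape, whereas a crystal shows biological interfaces alongside contacts that merely build the lattice. The asymmetric unit can therefore contain more or fewer chains than the real assembly.

Could packing create a false HdeB dimer and hence a spurious difference from HdeA? The native dimer would have to come apart or rearrange, or an incidental contact would have to be mistaken for it. Neither is likely here. At pH 4.5 you are well above the range where monomers predominate, and crystallisation concentrations favour association. Comparing buried area and conservation across all neighbours should also distinguish an extensive, conserved hydrophobic interface from the usually smaller, more polar lattice contacts.

Both methods should give two subunits. Expect about 18 kDa by light scattering, twice the roughly 9 kDa chain mass, and a matching dimer in the crystal, even if the asymmetric unit holds several chains. That dimer is a sound basis for comparing subunit packing with HdeA.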